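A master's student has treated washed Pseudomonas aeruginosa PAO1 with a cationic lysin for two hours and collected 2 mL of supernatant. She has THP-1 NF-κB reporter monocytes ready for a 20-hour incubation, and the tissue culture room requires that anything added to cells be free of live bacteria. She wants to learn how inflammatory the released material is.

1. Why should she avoid filter-sterilizing the whole sample?

A 0.22 µm membrane can reduce a clear response to baseline, perhaps by retaining lysin-bound aggregates, although that mechanism is unproven.

2. How can she satisfy the room's rule instead?

She should neutralize the lysin in a 100 µL aliquot, plate it and incubate it at least overnight at 37°C. Any growth calls for stronger treatment.

3. What should the monocytes receive?

They should receive colony-free, unfiltered supernatant, which provides her answer. Separate wells get matched filtrate, only to show what the membrane removes.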